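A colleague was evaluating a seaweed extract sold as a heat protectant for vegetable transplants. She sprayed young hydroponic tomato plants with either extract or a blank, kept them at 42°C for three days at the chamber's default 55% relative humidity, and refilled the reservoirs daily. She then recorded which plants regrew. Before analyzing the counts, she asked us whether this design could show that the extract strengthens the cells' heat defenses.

The blank is sound, but the design cannot support that claim yet. Full reservoirs do not guarantee hydrated shoots, because leaves in hot air can lose water faster than roots replace it. A spray that merely closes stomata or coats the leaf could therefore raise survival.

The essential revision is to cross the two sprays with two atmospheres, 55% and nearly saturated. She should choose an exposure that gives partial survival, run all four groups three separate times, and count after about ten days of recovery. At each humidity, she should subtract blank survival from extract survival. A benefit that fades in moist air implicates water conservation, while one that holds up suggests something more.

She should also weigh leaves fresh, after overnight soaking, and after drying. Relative water content is 100 × (fresh − dry)/(soaked − dry), and sampling should span at least 36 hours.

The expectation that moist air helps comes from limited work on rice seedlings. Tomato may depend more on evaporative cooling, so she needs leaf temperature readings too.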